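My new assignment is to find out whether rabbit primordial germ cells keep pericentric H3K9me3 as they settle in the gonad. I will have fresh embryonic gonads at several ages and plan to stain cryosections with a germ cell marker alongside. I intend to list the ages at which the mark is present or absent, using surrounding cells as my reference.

Bright neighbours won't validate a blank germ cell. In day 11.5 mice, routine fixation makes this mark look lost when it is only reduced, and warm, longer post-fixation preserves it. That isn't established for rabbits, so I must check. At each age I will post-fix adjacent sections for either 10 minutes at room temperature or 30 minutes at 37 °C, then image them identically. I will also make nuclear spreads, since extra fixation misses some targets. Signal in either means "present". If both are blank and somatic cells stain well, I will write "probably lost".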